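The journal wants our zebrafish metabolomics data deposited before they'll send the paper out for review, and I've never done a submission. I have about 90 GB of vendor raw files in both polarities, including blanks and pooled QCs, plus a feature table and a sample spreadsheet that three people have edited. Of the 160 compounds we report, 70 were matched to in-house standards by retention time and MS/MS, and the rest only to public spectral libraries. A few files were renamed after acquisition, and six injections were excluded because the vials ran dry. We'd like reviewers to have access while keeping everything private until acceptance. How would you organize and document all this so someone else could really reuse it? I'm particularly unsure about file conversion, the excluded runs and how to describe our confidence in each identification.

I'd use MetaboLights, which offers private reviewer access. Start now, as validation takes time, and set a release date you can extend.

Upload untouched vendor files, including blanks and QCs, plus centroided mzML from ProteoWizard msconvert, with vendor peak picking as the first filter. Reconcile the spreadsheet into one master with a row per injection, giving sample, group, polarity, batch, run order, and original and current filenames. Acquisition timestamps help resolve renamed files.

Include the six dry injections, flagged as excluded with the reason. Report the 70 standard matches as MSI level 1 and the other 90 as level 2, or level 3 where only the class is secure, giving m/z, retention time, adduct, database identifier, library and score.

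Add protocols, processing settings and the feature table, checking that its columns match your filenames.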